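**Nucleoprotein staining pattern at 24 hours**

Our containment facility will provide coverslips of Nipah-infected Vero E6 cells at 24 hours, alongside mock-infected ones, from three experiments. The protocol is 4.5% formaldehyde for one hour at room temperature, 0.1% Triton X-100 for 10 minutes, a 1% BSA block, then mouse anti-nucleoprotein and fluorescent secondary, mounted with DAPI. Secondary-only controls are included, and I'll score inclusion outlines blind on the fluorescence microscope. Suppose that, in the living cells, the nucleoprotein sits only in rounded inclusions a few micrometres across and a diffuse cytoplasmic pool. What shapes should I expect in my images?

The first consideration is whether processing could rearrange nucleoprotein into angular, crystal-like bodies before immobilising it. Formaldehyde at 4.5% is about 1.5 M, well above the cell's roughly 0.1 M of reactive amino groups, and the overlying solution has far more volume than the monolayer, so fixative will not run out. It crosses a cell in seconds and builds a cross-linked network over minutes. Making a faceted object a few micrometres wide would require large amounts of protein to move and pack in order while that network is arresting movement. Some fine granularity or slight shrinkage is plausible, but reshaping on that scale is very unlikely.

Triton arrives only after an hour of cross-linking. Ten minutes at 0.1% opens membranes and may remove a little of the diffuse pool, which would increase contrast without giving the inclusions corners. Remaining distortions, at a rough scale of tens to a few hundred nanometres, are near or below the optical resolution of about 250 nm and small beside a 3 µm inclusion.

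Antibody supply is a closer contest. Nucleoprotein within a dense inclusion might be at roughly 100 µM or more, against roughly 10 to 50 nM antibody in solution. Antibody is captured at the surface first, and the cross-linked interior may be hard to enter. Larger inclusions could therefore have bright rims and dim centres. This would matter for measuring their contents or calling them hollow, but the rim still traces the true outline.

The images should show round to oval cytoplasmic inclusions a few micrometres across, filled or rim-bright, over a weaker diffuse signal, often within multinucleated syncytia. Touching inclusions may look lobed, while mock and secondary-only coverslips should show only background. Sharp-edged, crystal-like shapes are not expected, and the protocol is suitable for scoring outlines.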